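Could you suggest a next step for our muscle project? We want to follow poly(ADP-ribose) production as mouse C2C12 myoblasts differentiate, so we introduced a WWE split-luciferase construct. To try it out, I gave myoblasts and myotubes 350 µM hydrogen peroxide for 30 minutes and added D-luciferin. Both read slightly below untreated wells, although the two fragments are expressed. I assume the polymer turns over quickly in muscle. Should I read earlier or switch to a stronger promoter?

Cut the peroxide before you try either. Your dose is well past the point where these sensors usually start losing light. Their half-hour response builds from around 12.5 µM and tops out near 50 µM. Dim wells do not demonstrate turnover, since PAR can remain at that time after a heavy dose.

I cannot promise the same limits in mouse muscle, as they were set in human osteosarcoma cells. Map myoblasts and myotubes separately, each in its own medium:

1. Prepare vehicle and seven peroxide concentrations, halving from 200 µM, with about eight wells apiece.
2. Add companion cultures whose N-terminal fragment carries the nonbinding WWE substitution R163A.
3. Keep your 30-minute exposure, exchange into 150 µg/mL D-luciferin medium, and allow four minutes before reading.
4. Normalize each group's average to its corresponding vehicle average.

Pick a concentration where the sensor is gaining signal while R163A holds steady. Wherever they sink together, the readout is being disturbed. Then verify that blocking PARP reduces the response and blocking PARG enhances it. If peroxide does nothing anywhere, try a few hundred micromolar methyl methanesulfonate before recloning.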